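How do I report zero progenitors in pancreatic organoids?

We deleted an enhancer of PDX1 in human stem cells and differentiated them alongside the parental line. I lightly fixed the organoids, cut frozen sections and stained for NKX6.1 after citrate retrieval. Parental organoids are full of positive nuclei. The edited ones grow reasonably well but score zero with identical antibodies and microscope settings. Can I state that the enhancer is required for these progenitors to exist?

Optimize the stain on the edited organoids before making that claim. PDX1 lies upstream of NKX6.1, so your deletion may leave cells in place with much less of the protein you count. Identical settings cannot rescue cells below the detection limit, and the parental line only demonstrates detection at normal expression.

1. Cut consecutive 10–12 µm sections through edited organoids with healthy epithelium, and rehydrate them in PBS. Include the differentiation stage most likely to contain progenitors.
2. Set up three pretreatments. The first is pH 6 citrate at 95°C for 15 minutes, with 20 minutes to cool. The second is acetone at −20°C for 10 minutes, with 10 minutes to air-dry. The third is both, in that order. Each needs its own no-primary control.
3. Cover the sections with 5% horse serum containing 0.5% Triton for 1–3 hours at room temperature.
4. Incubate in primary at 4°C overnight, wash, and incubate in secondary at room temperature for 45–60 minutes.
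5. Pick the winner by specific nuclear signal in the edited tissue. This is the decision that matters most. Then process both lines that way.
6. Count positive nuclei per epithelial area, so that organoid size does not drive the result. Give intensity as a separate measurement from identically treated sections.
7. Examine other progenitor and differentiation markers, such as SOX9 and chromogranin A. The cells may have lost one marker or changed fate.

Treat acetone as a candidate. It can uncover weak PAX7 in mutant mouse muscle, but even there the evidence is sparse, and NKX6.1 needs its own optimization. Acetone can also damage epitopes and fluorescent reporters, which you can check on a spare parental section.

Before believing a zero, show that your final protocol detects these cells in the edited line at some stage. Otherwise, the supportable statement is that you detected no NKX6.1-positive cells with the conditions used.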